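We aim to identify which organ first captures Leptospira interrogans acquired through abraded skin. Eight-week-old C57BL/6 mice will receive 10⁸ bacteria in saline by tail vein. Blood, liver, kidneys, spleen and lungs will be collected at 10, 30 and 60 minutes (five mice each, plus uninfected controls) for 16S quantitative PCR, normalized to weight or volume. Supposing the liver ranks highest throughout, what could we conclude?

A leptospire injected into the tail vein enters the blood instantly, alongside 10⁸ others. Within seconds it passes through the lungs, and within minutes it has had repeated chances to meet the Kupffer cells lining the liver sinusoids. At sampling, it is still essentially a culture-grown organism.

A leptospire entering an abrasion has a different first hour. It moves through dermis, meets local phagocytes and begins adapting to host conditions. It may enter lymphatics and reach a draining node, or cross into blood as part of a small, delayed trickle. Route would be unimportant only if nearly all organisms reached blood promptly and unchanged, which is unlikely. The injection bypasses the earliest capture sites, and neither skin nor lymph nodes are sampled.

A leading liver signal would therefore show that, among the sampled organs, liver holds the most leptospiral DNA per gram after an intravenous bolus. It would support hepatic clearance of bloodborne organisms, but would not identify the first capturing organ after skin entry, even though the liver may become important later. Answering that requires an abraded-skin exposure, with the entry site, draining nodes, blood and organs sampled from the first hour through the following days.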